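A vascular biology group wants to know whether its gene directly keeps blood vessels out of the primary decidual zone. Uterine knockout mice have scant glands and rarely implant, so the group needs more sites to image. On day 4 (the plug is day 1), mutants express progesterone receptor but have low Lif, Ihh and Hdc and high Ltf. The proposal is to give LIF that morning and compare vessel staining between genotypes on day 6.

An implantation site reflects both how well the uterus was primed and how long ago the embryo attached. A vascular difference can be assigned to a separate gene function only after both are accounted for.

Start with priming. Progesterone prepares the uterus to respond to LIF, and a weaker response may reach the necessary state later. Day 4 LIF would then yield few sites even though rescue is possible. Define the lag as L = D − 4, where D is the day mutants most resemble day 4 controls. Find D by measuring Ihh, Hdc, Fst and Ltf on days 4 and 5, looking for the first three to rise and Ltf to fall. Without eventual recovery, later dosing is unlikely to work.

It follows that LIF belongs on day 4 + L. For L = 1, inject 50 µg intraperitoneally at 09:00 on day 5. Verify attachment on day 6 by blue dye and COX2, with same-day vehicle mutants to reveal spontaneous sites. Spare protein can go to a day 4 comparison group.

Next comes site age. Attachment has moved by L days, so a day 6 control must be compared with a mutant from day 6 + L, here day 7. Stain vessels and measure Bmp2 and Wnt4.

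Finally, priming sufficient for attachment may be insufficient for decidualization, which can itself let vessels invade. Therefore extend priming in both genotypes through diapause. Remove the ovaries on the morning of day 4, and inject 2 mg progesterone subcutaneously daily from day 5 until collection. Give 25 ng estradiol subcutaneously plus 50 µg LIF on day 9. Score attachment on day 10, then markers and vessels on days 11 and 13.

If the avascular zone returns, the gene is dispensable for excluding vessels after adequate priming. Persistent invasion supports a separate role without proving it. This reasoning draws on just one mutant line, so L must be measured.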